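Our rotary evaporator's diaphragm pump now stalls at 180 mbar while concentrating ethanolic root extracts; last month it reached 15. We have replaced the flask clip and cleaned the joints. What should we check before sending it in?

Test the pump alone first, with a gauge directly on its inlet and the gas ballast closed. My bet is condensate or residue on its valves, but this separates a pump fault from a system leak in minutes. Borrow a second gauge if you can, since a wet sensor can mislead.

If the vacuum is still poor, run the pump open to air for 15 to 30 minutes, with the ballast open if fitted and the exhaust vented to a hood. Empty the catchpot and check for a blocked outlet. If that fails, unplug it and open the heads one at a time, photographing the valve orientation. Clean the seats and look for curled valves or cracked diaphragms. A service kit usually fixes these.

If the pump reaches about 15 mbar, reconnect one section at a time until the vacuum worsens. Suspect the rotary seal at the vapour duct first, then cracked hoses, the feed stopcock and the vent valve, and replace whichever leaks. Test empty and dry, because evaporating ethanol holds the pressure up. In fact, its vapour pressure at 40 °C is about 180 mbar, so if the dry system passes, check the condenser cooling and keep the receiver emptied.

Send it in if new valves and diaphragms don't help, the bearings knock, or the motor actually stops despite a clear exhaust.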